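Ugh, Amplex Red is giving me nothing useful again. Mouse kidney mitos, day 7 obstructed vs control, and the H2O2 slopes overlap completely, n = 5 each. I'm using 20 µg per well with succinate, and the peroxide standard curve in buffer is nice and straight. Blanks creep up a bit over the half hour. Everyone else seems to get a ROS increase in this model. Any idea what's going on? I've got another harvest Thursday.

My best bet is that succinate is hiding the difference. Without rotenone, much of its signal comes from reverse electron transport at complex I, which needs a high membrane potential. Healthy mitochondria do this very well, while injured ones often do it less, so you can get equal or lower rates after obstruction. A little blank drift is normal, so subtract it and limit light exposure.

Is your control the opposite kidney? It carries extra load and shares circulating injury signals, so its mitochondria can shift the same way and narrow the gap, though that's less certain as early as day 7. If so, add an unoperated littermate on Thursday as a first check, and time-matched shams to the next cohort.

The next possibility is that both preps are poorly coupled and you're mostly reading background. Before Thursday, test a fresh prep from an unoperated mouse with 5 mM succinate, with and without 1 µM rotenone or 1 µM FCCP. A large drop means you have coupled mitochondria and reverse transport. If little changes, check respiratory control, homogenize more gently, isolate with fatty acid free BSA and assay within three hours.

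Your buffer standards also can't reveal sample interference. Kidney preps scavenge peroxide, and carboxylesterases can convert Amplex Red without it. On the same plate, include wells without substrate, wells without HRP, and a peroxide spike into mitochondria. If signal rises without HRP, add 100 µM PMSF. If spike recovery is poor, run standards with each group's mitochondria.

On Thursday, run succinate with and without rotenone, plus 5 mM glutamate and 2.5 mM malate with and without rotenone. Add succinate with rotenone and 2 µM antimycin A as a positive control. Check that 10 and 20 µg give proportional rates, fit the early linear portion, and save some for citrate synthase, because obstructed pellets usually contain less mitochondrial material per microgram. If you froze leftovers from your first ten preps, assay those now, since equal slopes could conceal a higher rate per mitochondrion.

If the assay controls behave and obstructed overlaps with sham, believe the result. Overlap with the opposite kidney alone could mean that neither changed or both did. Many reported increases come from tissue staining or damage markers, which also reflect NADPH oxidases and inflammatory cells, and isolation tends to lose the worst mitochondria. Freeze some cortex for 4-hydroxynonenal blots as your fallback.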